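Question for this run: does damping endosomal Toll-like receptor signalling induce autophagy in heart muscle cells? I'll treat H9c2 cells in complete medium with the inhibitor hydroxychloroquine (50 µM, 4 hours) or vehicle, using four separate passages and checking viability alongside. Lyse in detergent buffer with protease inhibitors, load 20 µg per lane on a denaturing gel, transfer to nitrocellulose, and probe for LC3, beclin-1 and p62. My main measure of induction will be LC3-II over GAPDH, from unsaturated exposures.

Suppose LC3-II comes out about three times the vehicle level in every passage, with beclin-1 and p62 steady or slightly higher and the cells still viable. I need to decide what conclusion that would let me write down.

Let's draw LC3-II as a pool with one arrow in and one arrow out. It is made as autophagosomes form, and the portion inside them is destroyed after they fuse with lysosomes. Our blot measures the pool, so a rise could mean either faster formation or slower removal.

Now we place hydroxychloroquine on the drawing. It is a weak base that accumulates in acidic compartments, which is part of how it damps endosomal Toll-like receptors. It also accumulates in lysosomes, raising their pH and impairing autophagosome clearance. Our inhibitor therefore acts directly on the outgoing arrow.

Could that alone give us threefold? At 50 µM for four hours, we are using the sort of treatment chosen deliberately to block autophagic degradation. As a rough estimate, if basal turnover replaces half the pool each hour, four hours of blockade adds two pools' worth, tripling the signal with no induction at all.

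The other readings fit this. Increased flux would tend to consume p62, while ours is steady or slightly higher, as expected after a short block. Beclin-1 abundance says little about flux, and good viability only argues against overt toxicity.

So we can write that hydroxychloroquine caused about threefold LC3-II accumulation in viable H9c2 cells, consistent with inhibited lysosomal clearance. We cannot write that it induced autophagy, or attribute the change to Toll-like receptors. To check formation, we compare vehicle and hydroxychloroquine, each with and without saturating bafilomycin A1, around 100 nM, and we would expect the combination to add little over bafilomycin alone. To answer the original question, we need to damp signalling while sparing lysosomes, for example by knocking down TLR7, TLR9 or UNC93B1, confirm that the pathway was active in these unstimulated cells to begin with, and repeat that flux comparison.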